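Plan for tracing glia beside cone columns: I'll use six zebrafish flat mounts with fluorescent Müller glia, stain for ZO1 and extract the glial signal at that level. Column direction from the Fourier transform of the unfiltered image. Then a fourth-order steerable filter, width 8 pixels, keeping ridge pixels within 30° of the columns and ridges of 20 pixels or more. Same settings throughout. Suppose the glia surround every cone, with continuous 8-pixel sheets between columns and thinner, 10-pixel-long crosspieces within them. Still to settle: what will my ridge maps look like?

The signal starts as a complete glial mesh around the cones, and extraction at the ZO1 level retains both sheets and crosspieces. The Fourier transform then supplies the column direction, which lies perpendicular to the peaks representing column spacing. The steerable filter responds strongly to the 8-pixel sheets, which match its width, and less strongly to the thinner crosspieces. The angular cut removes crosspieces running across the columns, and any oblique remnants, being only about 10 pixels long, fail the 20-pixel minimum unless attached to a sheet.

Such directional selection could manufacture parallel bands from a network with no preferred orientation. For that to mislead here, the long ridges would have to be chance alignments of short segments. The sheets are stipulated to be continuous and thicker, however, and the direction comes from the unfiltered image, so the retained lines correspond to real structures. Junctions might disturb the local orientation and break a line, but a fourth-order filter is fairly selective and the sheets dominate there, so gaps should be occasional.

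The maps should show long, roughly parallel lines, one between each pair of adjacent cone columns, like ladders with their rungs removed. There may be a few breaks or short spurs, but essentially no closed rings around cones. This is a faithful tracing of the sheets between columns. The crosspieces are absent by design, so evidence that glia surround each cone, or any comparison of the two directions, must come from the unfiltered images.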